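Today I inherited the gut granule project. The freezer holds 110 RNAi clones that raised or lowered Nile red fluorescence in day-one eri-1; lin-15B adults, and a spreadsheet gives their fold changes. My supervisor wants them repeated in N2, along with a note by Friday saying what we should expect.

My first thought was to scale every effect down, but then only effects near zero could change sign. The enhanced strain silences more deeply and reaches neurons, so even strong hits might flip. I will predict many weakened hits and a separate handful of reversals, noting that their frequency is poorly known. I will run both strains together with two-sided tests and repeat any clone whose confidence intervals fall on opposite sides of zero. If diluted RNAi in the enhanced strain gives the N2 direction, I will suspect depth. Otherwise, I will compare gut and neuronal knockdown.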